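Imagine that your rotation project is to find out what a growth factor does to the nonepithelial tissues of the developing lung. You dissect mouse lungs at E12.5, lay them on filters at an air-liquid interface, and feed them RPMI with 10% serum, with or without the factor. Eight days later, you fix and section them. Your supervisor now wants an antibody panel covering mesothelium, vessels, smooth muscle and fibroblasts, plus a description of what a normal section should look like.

A lung cultured this long does not necessarily express its markers where an embryo would. WT1 and ALDH1A2, our standard mesothelial markers, can both go astray with no treatment at all. So can the endothelial marker KDR. Yet EMCN still shows the vessels, which tells you that a marker can fail while its cells remain.

Now suppose you define normal as a continuous WT1-positive rim. You may have just declared your own controls defective. Would adding ALDH1A2 help? It has the same weakness. Could you look only at the side facing the air? You cannot count on a rim there either.

So begin with untreated explants from day eight, several independent ones, and let them define normal. In the same run, stain identically processed E14.5 lung that was never cultured. If that tissue has a crisp outline and your explants don't, the staining worked, and culture is the likely explanation.

Next, keep only the antibodies that repeatedly label the right structures. Your best candidates are EMCN for vessels, ACTA2 or TAGLN for smooth muscle, and POSTN for fibroblast matrix. S100A4 can identify fibroblasts, but don't demand its full embryonic distribution.

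Then write the instruction that matters most. Missing, patchy or misplaced WT1 or ALDH1A2 is not, on its own, evidence of injury, clumsy handling or growth factor activity. Unless your controls validate these markers, enter "not assessable" for mesothelium and calculate no coverage.

What if mesothelium is your real interest? Use uncultured lungs, validate an independent lineage label, or sample from the day of dissection onward to see how long the markers hold. Our knowledge here is thin and descriptive. We don't know when or why the patterns change, or what becomes of the cells.

Finally, hand a colleague coded control slides. If your criteria make them look abnormal, change the criteria or drop the marker.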